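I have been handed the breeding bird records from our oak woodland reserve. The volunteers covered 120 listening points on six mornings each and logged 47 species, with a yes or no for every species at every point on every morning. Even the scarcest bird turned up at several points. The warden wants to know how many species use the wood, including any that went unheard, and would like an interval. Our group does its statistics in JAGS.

My first impulse is to fit a data-augmented occupancy model and run it until R-hat for richness settles. That means adding all-zero species, giving every species an inclusion indicator w, drawing site occupancy as z ~ Bernoulli(wψ), and summing w to get N. The model suits the job, but I could wait indefinitely. In JAGS with a Beta(0.001, 1) inclusion prior, the worst R-hat values, above 1.5 and even infinite, come from surveys that missed almost nothing. Their indicators mix very slowly.

Perhaps that is because an indicator can switch only while its species occupies no sampled point, although this explanation is untested. Other samplers or priors may behave differently.

So I will start by judging completeness. I will draw occupancy ψ and detection probability p from a pilot fit's community distributions and average the chance of missing a species, [1 − ψ(1 − (1 − p)^6)]^120.

If that is near zero, as I expect, I will diagnose the hyperparameters separately and read each chain's trace of N. I will start chains with none, half and all of the added species included, since chains frozen at 47 could pass for precision. Persistent sticking goes in my report.

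If it exceeds roughly 15–20%, mixing will probably be easier, but the estimate will be wide and often inflated. I could then tell the warden only that birds may have been overlooked.

My logit-scale community means get normal priors with standard deviation 2.25, and inclusion keeps Beta(0.001, 1), because vaguer choices encourage enormous upper limits. I will add rows until under 1% of draws lie in the top tenth between the smallest sampled N and the ceiling, or cap N at the regional checklist.

Finally, I will compare priors and covariates, since omitting something like canopy cover could produce a precise underestimate. I will also inspect the low end of fitted detectability. Too much weight there inflates N, and too little deflates it. Nearly undetectable birds remain possible regardless. If the warden can do without N, a fixed species list will run faster.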